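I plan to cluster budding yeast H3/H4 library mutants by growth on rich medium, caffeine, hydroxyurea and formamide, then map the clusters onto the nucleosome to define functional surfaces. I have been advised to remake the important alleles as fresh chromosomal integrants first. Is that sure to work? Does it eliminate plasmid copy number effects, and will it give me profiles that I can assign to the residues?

Yes, integration removes plasmid copy number as a variable, and it is a workable way to build these strains. You can assign a profile to a substitution once it recurs in independent integrants and segregates with the allele. There is no guarantee that your original clusters will survive.

Some library alleles lose sensitivities on plasmids in another host, while others grow worse, even on rich medium. Either change could move a residue between clusters, and which version deserves more trust remains an open question.

Use a verified haploid with HHT2-HHF2 replaced by a marker. Introduce mutant and wild-type cassettes with a second marker in parallel, confirm marker exchange and both junctions by PCR, and cross in the HHT1-HHF1 deletion. Profile several sequenced isolates against that wild type on all four media, then test segregation.

Also, don't label a patch inert because it grows well. An allele can grow nearly normally on a plasmid and still shift an elongation factor along genes.

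Rebuild the alleles that define each proposed surface, and recluster on their confirmed profiles before naming it.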